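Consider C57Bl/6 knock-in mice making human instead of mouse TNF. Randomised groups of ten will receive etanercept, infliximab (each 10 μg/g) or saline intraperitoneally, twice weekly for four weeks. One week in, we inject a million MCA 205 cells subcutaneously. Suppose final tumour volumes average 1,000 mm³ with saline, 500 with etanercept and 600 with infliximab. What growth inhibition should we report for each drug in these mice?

The first consideration is whether either drug could run short. A 20 g mouse receives about 200 μg per dose, or roughly 1.3 nmol. Spread through a few millilitres, that gives hundreds of nanomolar, against TNF concentrations that are typically picomolar, though higher locally. Both drugs persist for days, so twice-weekly dosing should maintain a large excess. Antibodies against these foreign proteins could reduce exposure later, but that would affect the explanation for the observed inhibition without altering its calculation.

Species specificity also deserves a check. Infliximab does not neutralise mouse TNF, but these hosts make human TNF, which both drugs bind. Any mouse TNF from the MCA 205 cells, along with lymphotoxin-α3, would be blocked only by etanercept. That could contribute to a small difference between the drugs, but host myeloid cells are likely to be the main TNF source.

Growth inhibition is one minus the ratio of treated to control volume, with negligible starting volume. The figures to report are therefore 50% for etanercept and 40% for infliximab, relative to saline at three weeks after inoculation, with treatment begun a week before inoculation. The ten-point gap alone does not establish that etanercept is more effective.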